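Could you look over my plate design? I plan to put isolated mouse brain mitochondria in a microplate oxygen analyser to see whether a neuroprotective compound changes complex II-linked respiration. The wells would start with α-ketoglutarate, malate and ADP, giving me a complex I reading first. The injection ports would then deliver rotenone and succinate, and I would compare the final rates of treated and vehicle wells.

Start those wells with glutamate and malate, and give α-ketoglutarate its own wells if you need its oxidation rate. In mouse brain mitochondria, an α-ketoglutarate start cuts the later succinate rate by about 40% or more and can hide a treatment difference, even with rotenone present. If the loss comes from oxaloacetate inhibiting complex II, or if α-ketoglutarate competes with succinate for entry, the remedy is the same, since starting with glutamate gives the higher rate. Load 10 mM glutamate and 2 mM malate, keep your injections, and compare absolute succinate rates.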